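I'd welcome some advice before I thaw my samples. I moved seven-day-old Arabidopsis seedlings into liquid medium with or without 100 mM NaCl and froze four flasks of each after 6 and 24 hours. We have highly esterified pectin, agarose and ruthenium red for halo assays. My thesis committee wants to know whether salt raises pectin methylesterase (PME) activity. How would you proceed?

Most people would first compare both groups' extracts on identical plates. Expect similar halos, since salt seems to stimulate PME already present, and extraction removes that stimulus.

Put the salt into the gel itself. Make your extracts with 500 mM KCl in place of NaCl, and run each on plates poured with and without 100 mM NaCl, using 5 µg protein in matched volumes. Bigger halos with salt show direct stimulation. Save tissue for pectin dot blots with the 2F4 antibody, too. More de-esterified pectin at 24 hours would be indirect evidence of the same stimulation in your seedlings.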